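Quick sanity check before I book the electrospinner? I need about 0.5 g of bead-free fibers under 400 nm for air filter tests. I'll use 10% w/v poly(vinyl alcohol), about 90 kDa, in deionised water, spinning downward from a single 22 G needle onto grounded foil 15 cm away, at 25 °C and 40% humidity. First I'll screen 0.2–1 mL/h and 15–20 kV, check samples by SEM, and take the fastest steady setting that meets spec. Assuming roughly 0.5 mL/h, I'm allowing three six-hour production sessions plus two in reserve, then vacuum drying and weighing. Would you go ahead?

At 10% w/v, 0.5 mL/h delivers 50 mg of polymer an hour. Eighteen hours therefore supplies 0.9 g, and reaching 0.5 g requires about 56% recovery. With both reserves, the supply is 1.5 g and the required recovery falls to a third. If the screen settles at 0.3 mL/h, five sessions still deliver 0.9 g. Only the very bottom of the range looks tight, and that would be known before production starts.

Water dissolves the polymer, but it also brings high surface tension and slow evaporation, which encourage beads and fused fibers. For PVA near 90 kDa, this concentration should give enough chain entanglement, and 15 cm at 25 °C and 40% humidity is a reasonable drying path. The faster settings may land wet, which the SEM screen will show.

The needle also provides a place for solution to dry or accumulate, and pointing it downward lets any drop fall on the mat and dissolve a patch. That is a real risk, though selecting a steady setting already addresses its main cause, feeding faster than the jet can draw. Occasional tip wiping is ordinary operation.

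The foil grounds the deposit but can also cling to it. Half a gram over a typical single-needle collection area should make a mat substantial enough to peel, even divided among sessions, and the mass allowance tolerates some left behind. Accumulating fibers can retain charge and spread the deposit, which again costs some yield within that allowance.

Vacuum drying removes water that would otherwise inflate the weight, and PVA has no appreciable volatility, so I see no hidden loss there. The fibers will remain water-sensitive, which would matter for wet aerosols or very humid air, but nothing stated calls for either, and ordinary dry filtration needs no crosslinking.

Yes, I would book the electrospinner, with the screen, three production sessions and two reserves as planned.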